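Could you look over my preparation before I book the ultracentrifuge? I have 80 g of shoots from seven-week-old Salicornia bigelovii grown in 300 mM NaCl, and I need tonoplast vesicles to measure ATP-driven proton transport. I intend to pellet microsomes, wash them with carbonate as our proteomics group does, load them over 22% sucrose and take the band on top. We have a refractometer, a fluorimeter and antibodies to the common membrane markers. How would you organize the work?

The most important change is where you collect. Tonoplast from these shoots bands at roughly 1.11–1.13 g/mL, or 26–31% (w/w) sucrose. Your cushion is only 1.09 g/mL, so most of the vesicles you want would pass through it. That range is estimated from fraction positions, and pumping there is untested, so let your own gradient decide.

1. Measure the sap osmolality and match your grinding buffer to it with sucrose. Hold EDTA and magnesium constant, since attached ribosomes make endoplasmic reticulum denser.
2. Load microsomes, in a suspension light enough to layer, onto a continuous 20–45% gradient. Run it at 100,000 × g and 4°C for about 14 hours.
3. Take twelve equal fractions and read their percent sucrose by weight, w. Density at 20°C is approximately 0.998 + 0.0038w + 0.000017w² g/mL.
4. Blot all twelve for V-ATPase (tonoplast), P-type H⁺-ATPase (plasma membrane) and PsbA (thylakoids). Include endoplasmic reticulum and mitochondrial markers, because deeper fractions risk more contamination.
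5. Work out each fraction's share of the total V-ATPase alongside its signal per milligram. A very clean fraction may hold very little.
6. Pool the peak. For later batches, pour one step slightly lighter than the peak over one slightly denser, and harvest their interface.

If you cannot get an overnight booking, an untested starting point is 22–24% over 32–34% sucrose at 100,000 × g for two to three hours. Take the band between those layers, and save the top band and pellet until all three are assayed.

Leave out the carbonate wash, and any urea, because these open vesicles and inactivate pumps. Before starting your transport series, confirm that ATP produces fluorescence quenching that bafilomycin prevents and ammonium reverses.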